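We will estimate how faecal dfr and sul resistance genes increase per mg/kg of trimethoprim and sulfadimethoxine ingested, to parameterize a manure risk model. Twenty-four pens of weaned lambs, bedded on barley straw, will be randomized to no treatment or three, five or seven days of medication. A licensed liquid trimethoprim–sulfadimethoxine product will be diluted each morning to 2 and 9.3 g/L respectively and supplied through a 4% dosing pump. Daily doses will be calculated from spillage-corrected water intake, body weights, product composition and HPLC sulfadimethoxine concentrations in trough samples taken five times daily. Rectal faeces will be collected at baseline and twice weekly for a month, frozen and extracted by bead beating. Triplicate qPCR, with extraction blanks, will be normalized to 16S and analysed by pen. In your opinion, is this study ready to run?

Your slope depends on knowing how much of each drug the lambs swallow. Correcting intake for spillage deals with the obvious volume error, and five trough samples a day should capture pump drift. On the response side, normalizing to 16S means that loss of susceptible bacteria can raise the ratio without increasing gene shedding, but that is acceptable if the model takes relative abundance. Baseline samples and untreated pens cover background resistance, including any arriving with the straw.

The harder question is what the HPLC tells you about trimethoprim. It measures only sulfadimethoxine, so you are assuming that the product's ratio survives dilution. Trimethoprim is a weak base that dissolves to roughly 0.4 g/L in water, and your stock holds about five times that. Acid would help it dissolve, but sulfadimethoxine at 9.3 g/L needs alkaline conditions, where trimethoprim is largely uncharged. Concentrates generally reconcile the two with cosolvents, which lose much of their effect on dilution. The intended trough concentration of 80 mg/L should be soluble, but a licence for drinking water use does not guarantee that the intermediate stock is stable.

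Trimethoprim could therefore crystallize and settle in the tank within hours, despite daily preparation, while sulfadimethoxine passes through normally. Your HPLC results would look the same even if very little trimethoprim reached the lambs. A rise in dfr would not reassure you either, because dfr and sul often share plasmids and integrons, so the sulfonamide alone can enrich both. You could obtain a convincing slope against a dose that was never ingested.

I would hold the start, as I am fairly confident that precipitation is a real risk, although its extent depends on the formulation. First, run the pump for 24 hours with farm water and assay both drugs at the trough, switching to direct dilution at drinking strength if trimethoprim falls short. Second, measure trimethoprim in the study's trough samples and calculate each drug's dose from its own concentration.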